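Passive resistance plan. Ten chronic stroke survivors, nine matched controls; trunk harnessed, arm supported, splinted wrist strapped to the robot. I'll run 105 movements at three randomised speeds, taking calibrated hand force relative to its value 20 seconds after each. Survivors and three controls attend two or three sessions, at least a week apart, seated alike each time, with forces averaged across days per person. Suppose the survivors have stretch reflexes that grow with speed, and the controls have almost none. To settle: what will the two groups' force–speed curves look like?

The survivors' curve should rise with speed, while the controls' stays low and nearly flat, so the gap will be widest at the fastest speed. Faster stretch recruits more reflex contraction in survivors, which adds force opposing the robot. Controls contribute mainly passive tissue resistance, with a small viscous rise and some inertial force during acceleration, both of which survivors also have.

Could the unequal number of sessions distort this? Spasticity varies between days, but each session includes the randomised speeds in the same posture, and each person contributes one average. Extra sessions make that average more precise without steepening its slope, so the curves should still diverge.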